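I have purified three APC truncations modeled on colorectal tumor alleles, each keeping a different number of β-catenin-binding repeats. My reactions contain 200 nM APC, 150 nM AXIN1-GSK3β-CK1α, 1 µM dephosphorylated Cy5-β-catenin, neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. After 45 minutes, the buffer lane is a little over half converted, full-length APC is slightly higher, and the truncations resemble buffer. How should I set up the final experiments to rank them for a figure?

The usual approach would be to replicate these conditions, but they leave less than a twofold range above buffer. Your kinases are doing so much without APC that a half-active truncation can pass for a dead one.

Instead, run the whole panel, buffer included, under partial GSK3 inhibition. Begin with 5 µM CHIR-99021, added ahead of ATP, and a 30-minute incubation. This dose leaves the reaction running but lowers the buffer lane disproportionately, so expect something like sixfold stimulation by full-length APC.

Because the best dose may not transfer between preparations, first compare buffer and full-length APC across 0 to 20 µM at constant DMSO, sampling at 15, 30 and 60 minutes. Take the widest ratio that leaves measurable product in buffer and spare substrate with APC.

Then perform three independent repeats. With f as the fraction of Cy5 signal above the di-ubiquitylated species, plot [f(truncation) − f(buffer)]/[f(full-length) − f(buffer)]. Omit the AXIN1-kinase complex for your negative control, and confirm the order at 60 minutes. Truncations that keep some repeats may tie.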